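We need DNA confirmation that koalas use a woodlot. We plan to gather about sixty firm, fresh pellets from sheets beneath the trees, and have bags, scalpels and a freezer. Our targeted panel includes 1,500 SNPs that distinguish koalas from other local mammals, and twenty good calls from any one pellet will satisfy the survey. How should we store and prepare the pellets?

You're after a trace of cells on the outside of a bulky sample, and cutting such traces away tends to recover them poorly, probably because so much bulk comes too. Freezing and shaving koala pellets leaves about two thirds of loci uncalled. That is why people who need full individual genotypes should shake fresh pellets in lysis buffer and freeze the wash.

You may well suffer the same loss, but it can't change your answer. A third of your diagnostic loci is about 500, and you need twenty, from just one pellet among sixty. Even several complete failures wouldn't matter.

Use what you have. Bag the pellets separately, freeze them, shave off the outer layer and extract it with your ordinary faecal kit.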